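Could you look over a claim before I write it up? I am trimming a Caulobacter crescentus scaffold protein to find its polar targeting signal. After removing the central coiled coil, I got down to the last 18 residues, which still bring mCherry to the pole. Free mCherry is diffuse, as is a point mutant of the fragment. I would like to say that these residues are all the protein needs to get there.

Hold that claim. mCherry appears to self-associate weakly and could be replacing your coiled coil. Both controls would still be diffuse, so they show only necessity.

Retag the fragment with monomeric superfolder GFP (V206K) and with two dimerizing versions, V206A and N149Y. Keep the linker and tagged end identical, match protein levels, and image each free tag. If the monomeric fusion reaches the pole, it needs no added dimerizer. If only the dimerizing fusions do, with free tags diffuse, write "sufficient when dimerized." Evidence for this artifact is limited, so let the comparison decide.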